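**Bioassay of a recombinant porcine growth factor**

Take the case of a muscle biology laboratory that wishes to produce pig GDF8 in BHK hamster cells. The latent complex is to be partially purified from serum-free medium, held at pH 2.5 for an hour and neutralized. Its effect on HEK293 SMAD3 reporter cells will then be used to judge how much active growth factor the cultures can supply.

Conventionally, everything gained on acidification is assigned to GDF8, although the rest of the preparation has been acidified too. Partially purified, serum-free HEK293T medium acquires activity on these reporters after acid without any expressed ligand. Should BHK medium share this property, which is uncertain, the yield would be overstated.

Therefore, process empty-vector BHK medium identically. Assay this mock with and without acid treatment, alongside treated buffer, at the sample's dilution for 18–24 hours. Three baseline readings permit the ordinary interpretation. Active buffer requires better neutralization and a repeat. If treated mock alone responds, compare activated sample and mock with and without 100 nM GASP1, a GDF8/GDF11 antagonist, verifying blockade with pure mature ligand.

For a corrected figure, first try converting responses to concentrations on a mature GDF8 standard curve:

(concentration without GASP1 − concentration with GASP1) × dilution factor.

*A student asks, "Can I trust that number, and what if it doesn't hold up?"*

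Its accuracy is unproven. Use it only if different dilutions agree and standard added to activated mock is recovered. If either test fails, abandon acid and activate with the protease TLL2, including mock, GASP1 and no-TLL2 controls.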